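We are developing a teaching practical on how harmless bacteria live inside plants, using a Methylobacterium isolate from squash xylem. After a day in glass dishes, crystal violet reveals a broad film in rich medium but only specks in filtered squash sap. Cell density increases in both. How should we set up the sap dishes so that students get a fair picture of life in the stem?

The usual fix is more cells or more time, but neither replaces the missing cellulose-rich vessel wall. Bare glass can make a capable colonizer look poor in sap.

Try a wall mimic first. Mix 20 mg/mL carboxymethyl cellulose–dopamine with 20 µL of 1 M NaOH per mL, cover the dish bottoms overnight at 37°C, and rinse three times. You may get several times more coverage, but evidence across species is lacking. Before class, compare treated and untreated dishes in sap, staining sterile ones too, because the layer itself may turn purple.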